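A step pushed past its optimum can yield less of what it was meant to deliver. Subtractive hybridization enriches DNA sequences through two rounds of annealing. Prolonging the first improves enrichment, but consumes the single strands that the second requires, until no usable library forms.

Likewise, adding a short diamine to certain polymers ties their chains together and raises the softening temperature, but only up to a point. With surplus linker that temperature falls, probably because half-attached molecules close into rings that connect nothing.

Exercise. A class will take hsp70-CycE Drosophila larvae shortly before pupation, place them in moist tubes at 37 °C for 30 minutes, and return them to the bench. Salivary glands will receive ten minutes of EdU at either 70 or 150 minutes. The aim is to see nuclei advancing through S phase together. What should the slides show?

Solution. The plan uses a vigorous setting with no milder comparison, so its side effects may outweigh its benefit. The shock corresponds to the long annealing or surplus linker, and synchrony is the product at risk. Expect few early nuclei at 70 minutes. At 150, most or all will be labeled, but at assorted stages, which a simple count would misreport as synchrony.

The particular fact to learn is that 37 °C makes entry slow and uneven, probably because cells emerge from a transcription block at different times. The class should pulse at 35 °C for 30 minutes, keeping these old larvae because their natural S phases are nearly over. Dissection at 70 minutes will catch the first nuclei entering, and at 90 essentially all will be labeled.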